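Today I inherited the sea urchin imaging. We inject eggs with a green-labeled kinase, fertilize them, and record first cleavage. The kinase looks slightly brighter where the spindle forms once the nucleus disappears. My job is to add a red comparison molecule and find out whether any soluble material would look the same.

I should settle the polymer before worrying about molecular weight. In C. elegans, dextrans large and small concentrate around the forming spindle, so dividing by one could cancel my faint signal. I will try unreactive, red-tagged polyethylene glycol (PEG), which appears not to concentrate there.

That evidence is slim and may not transfer to urchins. Injected alone, my PEG must stay outside the nucleus, then level off near cytoplasmic intensity, as free GFP should. If it passes, I will divide the kinase's spindle-to-cytoplasm ratio by PEG's at the plateau. Otherwise, I will change dye or polymer.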